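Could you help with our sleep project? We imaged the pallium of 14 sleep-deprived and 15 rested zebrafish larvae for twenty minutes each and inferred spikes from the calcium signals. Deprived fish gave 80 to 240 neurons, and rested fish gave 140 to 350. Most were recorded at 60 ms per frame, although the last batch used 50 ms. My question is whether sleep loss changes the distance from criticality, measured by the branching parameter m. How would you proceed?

Your unequal neuron numbers need the most attention. Multistep regression is often run on all available cells because it copes with spikes dropped at random. Your data come from the same few cells throughout, with spikes added up within frames, and that pairing can underestimate m. Below something like 100 neurons the error can be large, so deprived fish could seem less critical without being so.

Start with the population spike count per frame, A(t). Obtain r_k by regressing A(t+k) on A(t), and fit r_k = b·m^k. Give all fish the same lag range, several times τ = −Δt/ln(m), where Δt is the frame duration.

To screen for nonstationarity, also fit an exponential plus offset and a straight line. Drop a fish if the offset cuts the squared residual by more than half, the two τ values are separated by more than twice the smaller, or the line outperforms the simple exponential. Keep clear decays even when mean r_k is not significantly positive.

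Now refit many random selections of neurons at a range of sizes, and draw each fish's curve of m against count. Have someone unaware of the groups choose one count where the curves have levelled. I would anticipate at least 125, but that comes from one model, and matching remains an untested safeguard. You can omit it if the curves are flat everywhere.

Remove fish below that count from the main comparison and state how many each group lost. Please do not settle for 80 just to retain everyone, as the bias there also depends on each fish's true m. Average repeated selections into one value per fish, which is probably a lower bound.

Convert the last batch using m_60 = m_50^(60/50). Finish by checking that any difference survives other common counts, including 80, and that time-shuffled activity gives r_k near zero.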